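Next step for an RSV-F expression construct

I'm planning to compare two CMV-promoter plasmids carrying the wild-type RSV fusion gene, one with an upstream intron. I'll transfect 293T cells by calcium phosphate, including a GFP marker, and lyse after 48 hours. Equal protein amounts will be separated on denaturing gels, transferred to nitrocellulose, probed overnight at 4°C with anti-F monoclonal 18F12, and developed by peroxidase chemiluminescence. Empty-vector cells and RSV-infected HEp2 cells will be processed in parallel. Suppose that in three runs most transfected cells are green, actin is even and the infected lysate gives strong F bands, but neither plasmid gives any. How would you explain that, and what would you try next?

The obvious reading is that the wild-type F sequence expresses very poorly from a nuclear promoter, and that an intron does not rescue it. RSV transcribes its genes in the cytoplasm, so F has never been selected to survive nuclear RNA processing. Its AU-rich sequence contains polyadenylation-like signals that can truncate the transcript, and cryptic splicing, instability or unfavourable codons may add to the problem.

A failure of delivery or detection would undo that reading. However, the green cells show that transfection worked, even actin shows comparable loading, and the infected lysate shows that 18F12 recognizes denatured F on your blots. Infected cells may make much more F than transfected ones, so trace expression remains possible, but a productive CMV construct in well-transfected 293T cells should be easy to see at 48 hours. Getting the same result three times makes a handling error unlikely.

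Poor expression from the native coding sequence therefore holds, with premature polyadenylation the leading suspect, although a western cannot identify the failing step. Next, I would put a codon-optimized F gene, with internal polyadenylation signals and cryptic splice sites removed, into the same vectors and run it beside the originals. To establish the cause, use a Northern blot or 3′ RACE to look for shortened wild-type transcripts. I would expect the recoded gene to give clear F bands.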